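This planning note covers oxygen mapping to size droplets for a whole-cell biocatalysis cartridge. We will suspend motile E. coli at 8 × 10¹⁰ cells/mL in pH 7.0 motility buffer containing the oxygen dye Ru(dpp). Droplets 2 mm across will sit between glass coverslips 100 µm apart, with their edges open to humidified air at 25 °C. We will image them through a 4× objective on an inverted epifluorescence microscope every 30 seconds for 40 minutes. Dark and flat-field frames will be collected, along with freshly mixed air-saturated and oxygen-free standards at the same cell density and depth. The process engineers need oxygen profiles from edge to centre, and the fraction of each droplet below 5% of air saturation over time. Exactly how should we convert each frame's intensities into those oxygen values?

Can I simply apply Stern–Volmer to each pixel? Only if brightness changes through quenching alone, as in a uniform solution or fixed sensor film. The coverslips fix the depth, humidification limits evaporation, and flat-fielding corrects illumination.

Does matching the standards' cell density deal with the bacteria? It does so only initially. Motile E. coli migrate along oxygen gradients and can form dense bands near the edge. That changes scattering and, because Ru(dpp) is lipophilic and may bind cells, could move the dye too. A bright band could then masquerade as anoxia.

Can I trust the air-saturated standard? Assuming respiration of 10⁻¹⁹ mol per cell per second, 8 × 10¹³ cells/L × 10⁻¹⁹ gives 8 µM/s, exhausting about 250 µM oxygen in 250/8 ≈ 31 seconds. Starved cells may be slower, but fresh mixing does not guarantee saturation.

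Could I rescue the intensities? A final oxygen-free image would miss earlier cell distributions, and a reference dye would have to partition just like Ru(dpp). Lifetime, however, is largely independent of dye concentration and attenuation.

What would I therefore do? I would add a modulated source and lifetime camera, and convert each dark-corrected phase series into a lifetime map, τ. Oxygen as a percentage of air saturation is then 100 × (τ₀/τ − 1)/(τ₀/τair − 1), where τ₀ and τair come from the oxygen-free and air standards. I would average by distance from the edge for profiles, and divide the pixels below 5% by all droplet pixels for the fraction, since depth is constant.

Which precautions matter? I would make the standards with respiration-inhibited cells at the same density. I would also check 5% standards at several densities, using an empirical calibration if binding alters quenching.

What do I expect? I am fairly confident of a thin oxygenated rim around a core that falls below 5% within minutes, but much less sure that intensity alone would locate that boundary correctly.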